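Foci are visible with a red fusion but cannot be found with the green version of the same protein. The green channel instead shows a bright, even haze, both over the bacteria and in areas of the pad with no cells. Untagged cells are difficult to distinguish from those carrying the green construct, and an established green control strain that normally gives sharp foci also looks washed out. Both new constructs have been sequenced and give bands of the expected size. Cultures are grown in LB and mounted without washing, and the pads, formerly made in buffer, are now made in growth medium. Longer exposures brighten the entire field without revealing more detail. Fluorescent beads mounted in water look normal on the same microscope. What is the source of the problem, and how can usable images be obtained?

The haze is almost certainly autofluorescence from LB, which is now in the pads as well as the unwashed culture. Flavins and other components glow green under blue light but contribute much less in the red channel. This explains the bright empty areas and washed out control, and longer exposures simply collect more background along with the signal.

1. Confirm it by imaging cell-free LB and buffer pads at identical settings. The LB pad should be far brighter. If both glow, try fresh agarose and clean slides.
2. Make pads with 1 to 1.5 percent agarose in PBS or M9 salts. For time-lapse imaging or energy-dependent foci, use complete minimal medium with a carbon source.
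3. Pellet cells for two minutes at about 4,000 g, wash once or twice in the pad solution, and image promptly.
4. Check the established green strain first, then compare the new fusion with untagged cells.

If washing disturbs the foci, grow cells in a clear defined medium and mount them directly, adding 0.2 percent casamino acids if growth is slow. If the control recovers but the new fusion still lacks foci, try monomeric superfolder GFP or mNeonGreen, and consider whether the red tag is causing artificial clustering, since even mCherry may self-associate weakly in bacteria. To check, compare superfolder GFP fusions with lysine (monomeric) or alanine (weakly dimerizing) at position 206, at similar expression. Foci only with alanine suggest that they depend on the tag pairing up.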